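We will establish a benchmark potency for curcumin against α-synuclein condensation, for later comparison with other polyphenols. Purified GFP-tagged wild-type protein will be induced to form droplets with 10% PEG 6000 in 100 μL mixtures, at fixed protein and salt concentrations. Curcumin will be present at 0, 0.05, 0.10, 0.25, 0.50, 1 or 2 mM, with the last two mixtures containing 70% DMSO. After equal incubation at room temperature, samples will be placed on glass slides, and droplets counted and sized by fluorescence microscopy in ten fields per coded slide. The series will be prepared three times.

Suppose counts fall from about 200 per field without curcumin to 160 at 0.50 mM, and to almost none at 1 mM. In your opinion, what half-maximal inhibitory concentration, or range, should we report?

The 1 and 2 mM mixtures contain 70% DMSO, and these are exactly where the droplets disappear. Could the solvent alone do that? A percent or two, matched across all tubes, would be of little concern. At 70%, however, most of the water has been replaced. That changes the electrostatic and hydrophobic interactions that drive condensation, alters how PEG behaves, and is likely to unfold GFP and extinguish the signal used for counting. Fluorescent droplets could easily vanish with no curcumin present. Coded slides and three preparations cannot help, because every repeat carries the same confound.

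I would therefore report no IC50, and would not quote 0.5–1 mM as a range, since its upper limit rests entirely on an uninterpretable sample. The remaining data show about 20% fewer droplets at a nominal 0.50 mM, with half-maximal inhibition not reached. Even that decrease can be credited to curcumin only if the control contained the same amount of solvent.

To obtain a benchmark, repeat the series at one low DMSO concentration throughout. A 100 mM stock, for example, gives 1 mM at 1% DMSO. Curcumin is poorly soluble in water and will probably precipitate well below that, so measure how much stays dissolved in the PEG buffer and test only that range. If counts never halve, report the IC50 as greater than the highest soluble concentration tested.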